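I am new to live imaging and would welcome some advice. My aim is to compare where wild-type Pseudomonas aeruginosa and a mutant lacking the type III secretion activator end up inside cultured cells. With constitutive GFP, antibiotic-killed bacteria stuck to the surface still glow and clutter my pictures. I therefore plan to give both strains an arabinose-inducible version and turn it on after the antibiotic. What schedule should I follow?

Change the labeling before you set the schedule. Use inducible GFP only in the mutant, and give wild type GFP driven by a type III secretion promoter. Arabinose induction can make wild type secrete less and spread through the cytoplasm less often, so that it resembles the mutant, which stays in vacuoles either way. Cytoplasmic bacteria reliably light up the promoter reporter, but the mutant cannot.

Use a multiplicity of 10, and move to medium with propidium iodide and 200 µg/mL amikacin at 3 hours. Give the mutant alone 1% L-arabinose 30 to 45 minutes later. Photograph hourly from hour 4 to hour 20, scoring location in invaded cells that exclude the dye. Avoid comparing brightness, and state that wild-type bacteria with secretion switched off go uncounted.

This effect is known from just one background and construct, so pilot both labels in wild type and compare spread. Check secretion triggered by 2 mM EGTA on a density-normalized gel too, testing all four combinations of plasmid and arabinose. Share the inducible label only if both behaviors are preserved.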